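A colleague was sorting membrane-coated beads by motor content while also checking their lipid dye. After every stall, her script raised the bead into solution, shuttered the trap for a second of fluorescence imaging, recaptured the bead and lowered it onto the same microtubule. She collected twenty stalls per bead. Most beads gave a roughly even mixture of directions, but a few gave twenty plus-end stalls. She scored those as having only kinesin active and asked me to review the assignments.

A stall reports only on motors in the patch of bead facing the microtubule. That makes a string of matching stalls misleading when the bead stays down throughout, because the same patch is probably sampled every time. Her beads, however, floated free with the trap off between stalls, so each stall came from a fresh orientation. Twenty stalls here are twenty trials. With the two directions about equally likely on mixed beads, a similar bead would almost never give twenty plus-end pulls by chance. I approved her assignments as written.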